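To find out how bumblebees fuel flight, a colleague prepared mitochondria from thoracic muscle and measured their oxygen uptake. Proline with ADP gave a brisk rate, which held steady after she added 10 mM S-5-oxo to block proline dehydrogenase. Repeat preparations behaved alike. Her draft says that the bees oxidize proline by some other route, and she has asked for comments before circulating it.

A steady trace after an inhibitor arises in two ways: the target carries none of the flux, or the compound fails to stop the target. S-5-oxo can produce the second outcome. Even within the mouse, 10 mM restrains proline respiration in liver mitochondria and leaves it virtually untouched in kidney, although tetrahydro-2-furoic acid (THFA) inhibits both. The draft therefore has no grounds yet for dismissing proline dehydrogenase.

The essential revision is a THFA series at 2, 5 and 10 mM. She should run it with 2 mM ADP and a fixed 5 mM proline, since extra proline would compete with the inhibitor. The medium should lack glutamate, malate and succinate, which mask or amplify the response. Mouse liver mitochondria would show whether her S-5-oxo stock works, though success there would not validate it in bees.

Neither compound can be assumed to work in insects, as the mouse evidence is itself slim. She should therefore measure inhibition directly, dose for dose. Each tube needs 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate at pH 7.4. After 30 minutes at 25 °C, it receives half a volume of 10% trichloroacetic acid and a tenth volume of freshly made 0.1 M 2-aminobenzaldehyde in 40% ethanol. The color develops for another 30 minutes. Absorbance at 440 nm against a no-proline blank, divided by (2.58 × path length in cm), gives millimolar product.

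Finally, she should check that proline sustains membrane potential through rotenone and atpenin A5 but loses that ability with myxothiazol. If THFA also weakens this polarization and inhibits the enzyme, the draft should name proline dehydrogenase as the route. If neither compound inhibits the bee enzyme, the question stays open.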